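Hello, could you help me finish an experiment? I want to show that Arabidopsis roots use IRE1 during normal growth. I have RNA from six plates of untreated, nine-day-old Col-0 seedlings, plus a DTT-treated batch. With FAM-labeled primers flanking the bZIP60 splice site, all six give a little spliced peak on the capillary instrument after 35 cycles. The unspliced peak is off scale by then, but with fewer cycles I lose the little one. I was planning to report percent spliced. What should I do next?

First find out how much of that peak appears without any splicing. PCR across the bZIP60 double hairpin can produce it from unspliced template, so six agreeing plates do not establish IRE1 activity.

1. Amplify replicate Col-0 genomic DNA beside the root cDNA, approximately matching unspliced input. Use the same primers, polymerase, 35 cycles and capillary run. Add ire1a ire1b cDNA if you can, to cover reverse transcription artifacts.

2. Drop the percentage, because your saturated unspliced peak inflates it. Dilute in vitro transcribed spliced RNA from about 1,000 copies down to 1, process it like root RNA, and fit the linear range.

3. Calculate copies per microgram as N × D / m − B. N is interpolated copies, D is the cDNA dilution factor, m is micrograms of RNA, and B is genomic background expressed likewise.

4. Require corrected values to exceed three standard deviations of the background. DTT should pass clearly, and the mutant should sit near zero.

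If the roots fall short, report no splicing detected above background. Lower activity would remain possible.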